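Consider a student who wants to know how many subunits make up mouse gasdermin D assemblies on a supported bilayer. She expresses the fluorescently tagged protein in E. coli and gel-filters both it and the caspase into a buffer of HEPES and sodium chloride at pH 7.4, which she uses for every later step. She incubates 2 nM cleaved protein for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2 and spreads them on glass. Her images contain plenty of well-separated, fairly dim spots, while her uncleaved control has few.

A bilayer image records only the protein that stays on the membrane, so its brightness distribution can mislead when binding has been suppressed. At 2 nM gasdermin D, this can happen with 1 mM DTT, TCEP or 2-mercaptoethanol, and smaller amounts carried in from stocks are not known to be safe. Laboratories differ on this effect, so anyone using those additives should check it against a sample without them.

Here, both proteins were exchanged into plain HEPES-buffered saline, and no reductant was added afterward. The abundant, cleavage-dependent spots also show that binding worked. The student can analyze her images in the ordinary way.

She should record spots per area, subtract local background from each spot, and measure the brightness of the monomeric fluorophore with the same settings. If that brightness is b, she fits the histogram with Gaussians centered at b, 2b, 3b and so on, then corrects the proportions for nonfluorescent tags. Dimers and trimers are expected to dominate at this concentration, so the dim spots can be read as small assemblies.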